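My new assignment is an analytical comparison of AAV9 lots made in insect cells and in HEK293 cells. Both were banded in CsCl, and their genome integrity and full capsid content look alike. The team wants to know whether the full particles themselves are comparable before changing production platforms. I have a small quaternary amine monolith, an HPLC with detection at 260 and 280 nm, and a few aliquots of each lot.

I should compare 2, 5 and 10 mM MgCl₂ before fixing the assay conditions. Matching single peaks would mean little if the column were merging two kinds of full capsid. Particles with the acidic VP1-unique region, VP1u, on the outside survive density purification, and magnesium can determine whether they appear as a separate late peak. For AAV9, 2 mM can be enough on a high-resolution monolith, but mine may behave differently. AAV8 resolves at 10 mM and barely separates without magnesium.

1. I will make each A buffer with 20 mM Tris-HCl at pH 9.0, 1% sucrose, 0.001% poloxamer 188 and the chosen magnesium level. Its B partner will also have 1 M NaCl.
2. Just before injection, I will dilute samples in A with the magnesium omitted, to hold conductivity down. Equilibration and washing will use complete A.
3. I will program a linear rise to about 250 mM NaCl followed by a strip, expecting any empties ahead of the main peak and the exposed particles behind it.
4. I will adopt whichever level best resolves the late peak and run both lots identically.
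5. I will collect main and late fractions separately by position, neutralizing them immediately, because prolonged alkaline storage itself delays elution. Since late material may include empties, I will titer its genomes instead of relying on absorbance.
6. Reinjection will tell me whether each fraction retains its elution conductivity.
7. I will check intact capsids for VP1u antibody binding against an aliquot heated to 60°C for 15 minutes. Exposure is the main expected difference, with little extra deamidation.
8. I will test transduction by both fractions over a genome-matched dilution series.

For each lot, I can then report the late genome fraction f and its relative potency r. With additive activity, excluding it would multiply potency by 1/[1 − f(1 − r)], probably a small change. Reduced potency is unestablished for AAV9, and I cannot predict which host gives more late material, so both need measuring.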